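A biochemist would naturally assume that RNase H, which digests RNA paired with DNA, removes every R-loop, a structure in which RNA displaces one DNA strand. But when the displaced strand folds into a four-stranded quadruplex, some survive, probably because that fold is so stable. Counting R-loops by what disappears then gives too few.

Any assay that defines its target by one reagent's response risks omitting the forms that don't respond.

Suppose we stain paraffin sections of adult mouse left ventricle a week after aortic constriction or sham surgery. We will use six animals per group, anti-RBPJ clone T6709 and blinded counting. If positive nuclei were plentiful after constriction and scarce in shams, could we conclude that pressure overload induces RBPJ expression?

This design also lets one reagent define the total, so an unresponsive pool would be invisible. T6709 corresponds to the enzyme, and RBPJ in sham hearts to the surviving R-loops. The baseline would read low, and a change of state would pass for new protein. Unlike the gel, where the missed material remains visible as a band, a blank section offers nothing to recount, so a second antibody is needed.

T6709 can track Notch activation instead of RBPJ abundance, for reasons not established, whereas total RBPJ staining changes little after injury. The proposed result would not demonstrate induction. Findings differ among laboratories, so test our own material as follows.

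1. Cut adjacent sections from both groups, heat-retrieve at pH 9 and block in 5% BSA.
2. Stain one set with T6709 and the other with the total-RBPJ antibody D10A4, starting at 1:300 overnight at 4°C.
3. Confirm that D10A4 clearly stains sham nuclei.
4. Judge expression from D10A4. If only T6709 rises, report probable Notch activation.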